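Stain a yeast nucleus at the right point in meiosis and you see bright lines where chromosomes have zipped together. Mutants making few DNA breaks have few lines. But arrest them for a long time and some acquire the missing structures, probably because they go on making breaks. Waiting disguises the defect.

Now picture a pharmacologist adding digestive enzymes to a drug carried in medium-chain lipids. Within minutes, much of the drug can leave the watery phase, only for some to return over the next hour. The final sample gives little hint of that trough. The mechanisms differ, but each difference shrinks before it is measured.

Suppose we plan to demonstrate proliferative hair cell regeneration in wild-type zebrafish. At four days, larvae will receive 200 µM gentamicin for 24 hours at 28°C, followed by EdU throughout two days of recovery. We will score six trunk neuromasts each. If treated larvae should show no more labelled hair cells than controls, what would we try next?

Ask which part of the experiment nobody is observing. It is the first day, and a response that rises and falls in an unobserved stretch will look feeble afterwards. Our drug bath is the yeast's long wait, and the wave of DNA synthesis is the pharmacologist's missed trough. We happen to know that proliferation crests some 12 to 21 hours after acute injury. Meanwhile, controls gather label through ordinary growth, so we might wrongly decide that damage provokes no division.

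Move the pulse forward. EdU introduced after a day of gentamicin can miss the increase completely, probably because precursors have finished copying their DNA, though the evidence is sparse. Give 500 µM EdU throughout the exposure, with EdU alone for controls. Fix some larvae at washout to count survivors, and chase the rest for 48 hours in plain medium. If timing was the trouble, treated larvae should now show both restored hair cells and extra labelling.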